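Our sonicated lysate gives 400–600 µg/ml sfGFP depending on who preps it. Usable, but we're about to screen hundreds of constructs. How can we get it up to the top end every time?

For the screen, I'd make one big pooled batch, since consistency matters more than reaching 600. Have your best prepper make it, test each sub-batch before pooling, and freeze single-use aliquots. A thousand 15 µl reactions need about 5 ml, so make double that.

The gap between people most likely comes from sonication or harvest OD. Have two people lyse halves of one pellet, then assay both together. If they differ, fix the volume, cell density, tip depth, amplitude and joules, pulsing in ice water (about 500 J per 1.5 ml is a starting point). If they match, standardise harvest OD and how they set up reactions.

Over-sonicated preps may partly recover with a run-off (an hour at 37°C after clarifying, then another spin). It can lower yield from well-sonicated extract, so test it on a split batch first.

Titrate magnesium on the pool in 2 mM steps, which may recover the difference by itself, and include an sfGFP reference on every plate.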